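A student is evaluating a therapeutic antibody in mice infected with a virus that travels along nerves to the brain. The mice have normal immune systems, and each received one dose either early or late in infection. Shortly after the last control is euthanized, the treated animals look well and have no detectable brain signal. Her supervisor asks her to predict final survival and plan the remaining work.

**1. How much should the animals' present health raise her forecast?**

It should raise it very little. Temporary suppression and lasting protection both produce healthy mice that outlive controls. Virus may persist at the inoculation site despite a clear brain scan, then surge two to three weeks after dosing. Even immunocompetent mice can die more than two months after infection. Her most important step is therefore to follow every survivor for months.

**2. What should she measure during that time?**

She should repeatedly image the inoculation site, spine and brain of each animal, treating new or rising brain signal as a warning that illness may follow within days.

She should also measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). A 13-day half-life leaves about half at two weeks and a third at three, and virus can rebound at those levels.

Finally, she should check apparent cures by quantitative RT-PCR. Imaging can miss burdens below roughly 10,000 viral transcripts per microgram of brain RNA, and healthy survivors can carry viral RNA for over four months.

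**3. Which comparisons will explain the outcome, and how far can she trust them?**

She should compare long-term survival for each dosing time, covering the periods before and after nervous system invasion as shown by imaging. Earlier treatment usually protects better, and evidence for the reverse is thin.

Treated mice lacking adaptive immunity will show how much delay antibody provides without it. Similar rebound timing in intact mice suggests failed host control. An equally neutralizing antibody with disabled Fc effector functions will show how much survival depends on more than neutralization.

Small groups leave even large differences uncertain, and findings vary among labs, so she must confirm these patterns in her own model. They may not hold with repeated doses or vaccination, and they never justify delaying human post-exposure prophylaxis.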